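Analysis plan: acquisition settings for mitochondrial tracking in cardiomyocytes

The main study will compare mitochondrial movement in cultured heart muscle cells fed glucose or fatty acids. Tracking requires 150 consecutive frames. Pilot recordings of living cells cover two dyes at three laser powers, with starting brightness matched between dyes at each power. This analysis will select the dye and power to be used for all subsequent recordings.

Selection will rest on signal remaining within mitochondria. Cell-wide fluorescence could approve an unusable setting, because illuminated mitochondria may shed dye into the endoplasmic reticulum, where it stays visible and could be tracked by mistake.

Every frame will receive its own automatic threshold, calculated on a lightly smoothed duplicate with one rule throughout. Masks will be inspected across each recording, and curves will end if reticulum is included or faint mitochondria are lost.

The primary outcome will be the unfiltered mean inside the mask, minus cell-free background, relative to frame 1. The corresponding whole-cell curve will be displayed with it, and early brightening or higher whole-cell retention will flag possible redistribution. Secondary outcomes will be the background-corrected ratio of surrounding cytoplasm to mitochondria and mitochondrial full width at half maximum.

A setting will qualify if, through frame 150, mitochondrial retention exceeds 80%, width stays below 125% of baseline and the ratio shows no sustained rise. As the masks and ratio lack formal validation, selection will be repeated with modestly higher and lower thresholds.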